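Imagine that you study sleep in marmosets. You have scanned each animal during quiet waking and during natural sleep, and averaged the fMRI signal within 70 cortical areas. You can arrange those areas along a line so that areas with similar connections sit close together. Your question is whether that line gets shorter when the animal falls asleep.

Plan to vary the similarity kernel and connection density widely before you compare anything. Make cosine at 10% density your primary diffusion embedding, then add normalized angle at 10%, 50% and 90%. Why bother? With so few areas, the default, normalized angle at 10%, can hide real shortening. Alpha hardly matters, so leave it at 0.5. Take the first gradient's maximum minus minimum, compare states under matching settings, and report every effect size. This advice comes from limited macaque evidence, so see whether your variants agree in direction.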